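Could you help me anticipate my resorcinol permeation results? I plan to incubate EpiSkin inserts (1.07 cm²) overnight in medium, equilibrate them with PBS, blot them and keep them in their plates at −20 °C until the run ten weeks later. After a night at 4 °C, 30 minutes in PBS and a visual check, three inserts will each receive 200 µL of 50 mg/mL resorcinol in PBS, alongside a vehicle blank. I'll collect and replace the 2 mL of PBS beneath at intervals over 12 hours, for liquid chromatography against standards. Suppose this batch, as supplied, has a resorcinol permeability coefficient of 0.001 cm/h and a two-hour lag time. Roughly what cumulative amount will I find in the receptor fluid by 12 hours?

For tissue as supplied, the amount would be 0.001 cm/h × 50 mg/mL × 1.07 cm² × 10 h, or about 0.53 mg. That is only 5% of the 10 mg dose, so depletion would hardly matter.

The stored tissue, however, has a different history. Its stratum corneum, already less robust than native skin's, is hydrated by culture and PBS, and blotting removes only surface water. It then freezes slowly without cryoprotectant. Ice grows, salts concentrate and living cells rupture. For ten weeks at −20 °C, crystals coarsen in residual brine, followed by a slow thaw. Cell death alone matters little to passive diffusion, but disrupted lipid layers and separated cells give resorcinol aqueous shortcuts. If damaged regions were roughly a hundred times more permeable, just 1% of the area would double the flux while passing visual inspection.

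The receptor total will therefore probably exceed 0.53 mg severalfold, with a shorter lag. As a rough illustration, a three- to tenfold permeability increase gives 1.5–4.5 mg, with the curve bending as the donor depletes. The actual factor requires a fresh-versus-frozen comparison. Recovering the supplied value calls for fresh inserts, or storage validated by electrical resistance and permeation measurements.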